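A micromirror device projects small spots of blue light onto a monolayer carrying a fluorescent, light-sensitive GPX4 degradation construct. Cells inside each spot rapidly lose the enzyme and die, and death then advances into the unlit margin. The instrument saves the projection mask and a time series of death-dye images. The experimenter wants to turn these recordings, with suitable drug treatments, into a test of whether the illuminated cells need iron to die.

Each recording contains two processes. If a fraction f of the scored cells is illuminated, total percent death is D(t) = fT(t) + (1 − f)N(t), where T and N are percent death among triggered cells and neighbors. A drug that lowers only N also lowers D. The question therefore requires T alone.

Next, consider what can lower T. Triggered cells probably die using iron already inside them, while spread also needs surface iron. Deferoxamine stays mostly outside and enters slowly by endocytosis. It can thus reduce N without changing T, even given hours in advance. An informative test needs a chelator that crosses membranes, which leads to this procedure.

1. Dilute 100 mM 2,2′-bipyridyl (15.6 mg/mL in DMSO) a thousandfold to 100 µM, with 0.1% DMSO as the reference.
2. Apply it before projection and maintain it throughout. A head start of 30–60 minutes is reasonable but unoptimized.
3. Assign cells to groups using the mask and an initial image, since the tag vanishes with GPX4.
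4. Plot T and N against time and compare each area with its vehicle counterpart. A smaller area under T supports iron dependence.
5. Run 100 µM deferoxamine separately, using N to probe the extracellular requirement.

The inference also needs controls. Bipyridyl can be toxic, so test it unlit and cut the dose or duration if necessary. It binds other metals, so seek matching protection from 3–5 µM ferrostatin-1, supplied before projection because late dosing may spare only the margin. A failed trigger would mimic rescue, so confirm GPX4 loss with chelator present. Light itself can kill, so expose a degron-free construct too.

Iron's location here is deduced from permeability, support is limited, and laboratories disagree. Check whether the two chelators diverge on your instrument. With slower drug triggers, deferoxamine often works.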